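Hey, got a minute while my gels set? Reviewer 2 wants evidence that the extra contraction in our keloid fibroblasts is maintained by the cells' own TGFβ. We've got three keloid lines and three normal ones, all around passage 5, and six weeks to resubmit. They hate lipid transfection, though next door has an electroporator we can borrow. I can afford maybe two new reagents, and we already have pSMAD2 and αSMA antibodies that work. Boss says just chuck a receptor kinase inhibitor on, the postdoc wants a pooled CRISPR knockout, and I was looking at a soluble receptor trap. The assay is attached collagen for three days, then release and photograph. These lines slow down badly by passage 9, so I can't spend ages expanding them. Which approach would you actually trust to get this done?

I'd trust your trap, with your boss's inhibitor as the second reagent. The trap tests whether extracellular TGFβ is needed, and the inhibitor confirms it independently, though alone it would also block activin signalling. CRISPR would probably use up your remaining passages.

Check isoform coverage, because ordinary TGFβRII-Fc binds TGFβ2 poorly. Unless yours covers all three, buy the neutralising antibody 1D11 instead and use 10 to 20 µg/ml. Pair it with SB431542, piloted at 1, 3 and 10 µM.

Run all six lines in triplicate with each blocker and matched DMSO and IgG controls, borrowing the IgG if needed. Dose from casting through release, including in the gel mix. Serum supplies TGFβ, so showing that it's the cells' own needs serum-free medium, or as little serum as supports contraction.

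Spend week one piloting that on one keloid and one normal line, and freeze spare vials now. Choose the lowest dose that suppresses both pSMAD2 and keloid contraction. At high doses, some receptor inhibitors, such as LY2109761, can drive collagen remodelling through MEK and ERK while SMAD stays silent. SB431542 may not, but check that it doesn't raise contraction above vehicle in the normal line.

That leaves three weeks for repeats with αSMA and cell counts, and two for writing. You want the keloid versus normal gap to narrow, since an equal drop in both wouldn't explain the excess.

If pSMAD2 falls but contraction holds with both blockers, pretreat for three to five days to let αSMA decline. If it still holds, soften the claim.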